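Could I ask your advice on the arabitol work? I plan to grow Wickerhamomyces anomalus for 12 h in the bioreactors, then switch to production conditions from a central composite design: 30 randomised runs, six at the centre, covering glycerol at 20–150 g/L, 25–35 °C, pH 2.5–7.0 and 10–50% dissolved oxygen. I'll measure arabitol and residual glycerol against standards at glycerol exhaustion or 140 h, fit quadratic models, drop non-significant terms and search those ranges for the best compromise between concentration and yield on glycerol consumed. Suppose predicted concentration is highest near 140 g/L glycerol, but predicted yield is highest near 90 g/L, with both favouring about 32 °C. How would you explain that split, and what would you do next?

Let's start with what we measure. Assuming HPLC with refractive index detection, any co-eluting polyol would count as arabitol. To create this split, though, it would have to be a substantial product that varies with glycerol loading, which is unlikely if our standards resolve the common polyols. Without real production, we would see a small peak that barely grows after the switch, however much glycerol disappears.

Could the quadratic invent the split? Our ranges are wide, and the endpoint changes from exhaustion to a time limit, so the surface may bend more sharply than the model allows. That could shift either optimum, but we would need a large error to merge peaks 50 g/L apart. The six centre runs let us test lack of fit, and we should expect the 140 g/L estimate, near the edge, to be less certain.

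Now we write concentration as yield times glycerol consumed. With illustrative numbers, 90 g/L at 0.40 g/g gives 36 g/L, while 130 g/L consumed at 0.35 g/g gives about 46 g/L. At low glycerol, biomass and maintenance take a larger share. At high glycerol, osmotic stress and longer runs plausibly cost efficiency. Leftover glycerol does not itself lower our yield, because we count only what was consumed.

So we read the split as an ordinary trade-off, with 32 °C suiting both responses. Next we run confirmation batches at 90, about 115 and 140 g/L, at 32 °C and the fitted pH and oxygen, with time courses. If they match, we choose the compromise on feedstock and recovery costs, then try feeding glycerol to get both benefits.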